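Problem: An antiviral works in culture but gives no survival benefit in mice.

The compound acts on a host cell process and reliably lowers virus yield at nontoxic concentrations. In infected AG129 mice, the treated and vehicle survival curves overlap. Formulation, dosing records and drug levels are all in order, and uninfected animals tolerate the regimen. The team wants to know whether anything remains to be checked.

AG129 mice have no receptors for type I or type II interferon, and this compound relies on the host to do its work. If its effect passes through interferon, the strain can erase it at any dose. An apparently unrelated target does not rule this out.

Check: Prepare bone marrow-derived macrophages from AG129 and wild-type mice. Test drug and vehicle side by side, measuring viability, viral RNA and infectious titer. Make sure untreated wild-type cells yield enough virus for a drop to show. Compute log10(vehicle titer / treated titer) separately for each genotype, then test the genotype-by-treatment interaction.

Interpretation: If only wild-type cells respond, record the mouse result as inconclusive and move to an interferon-competent system. If both respond, the failure is more believable. If neither does, the original activity may be restricted to certain cell types.

Caution: Support for this explanation comes from one drug in unmatched strains. Confirm any difference by blocking the receptors in wild-type cells. It never excuses toxicity or significantly worse disease.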